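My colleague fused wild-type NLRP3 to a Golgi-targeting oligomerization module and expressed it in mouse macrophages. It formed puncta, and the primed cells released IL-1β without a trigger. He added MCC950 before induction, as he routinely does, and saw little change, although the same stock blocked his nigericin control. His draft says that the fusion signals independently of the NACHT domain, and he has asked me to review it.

That conclusion does not follow. Forced clustering can both activate NLRP3 and make it resist MCC950, probably by loosening the closed conformation that the drug stabilizes. Neither a wild-type sequence nor early dosing prevents this. He should titrate oridonin, RRx-001 and CY-09 at doses that spare a trimerized pyrin domain, and test a Walker A mutant of his fusion. Suppression by those drugs and a need for ATP binding would show that NACHT still carries the signal. The draft should describe loosening as an inference, since it has not been measured directly.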